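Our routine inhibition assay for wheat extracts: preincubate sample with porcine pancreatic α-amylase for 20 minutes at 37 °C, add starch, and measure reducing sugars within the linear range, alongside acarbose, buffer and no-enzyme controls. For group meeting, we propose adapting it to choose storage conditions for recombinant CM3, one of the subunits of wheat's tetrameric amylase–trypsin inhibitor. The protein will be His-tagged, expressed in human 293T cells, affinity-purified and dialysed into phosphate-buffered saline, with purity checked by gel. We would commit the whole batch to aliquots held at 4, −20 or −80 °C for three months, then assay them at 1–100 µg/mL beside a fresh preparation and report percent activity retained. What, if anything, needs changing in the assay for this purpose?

I need a signal that comes from intact CM3 and falls as it deteriorates. Secretion from 293T cells could support its disulfide bonds, although a clean gel won't establish folding. Dialysis should remove imidazole, and a matched buffer control covers the effects of phosphate and chloride. The no-enzyme control covers reducing material in the sample.

At roughly 16 kDa, 1–100 µg/mL is about 0.06–6 µM, which should be ample for a tight-binding inhibitor given 20 minutes of preincubation. But will this protein bind this enzyme at all?

In wheat, CM3 works in a tetramer with other CM subunits, and strong inhibition depends on that assembly. The 293T cells supply none of those partners. The tetramer is also chiefly an inhibitor of insect amylases, whereas inhibition of porcine amylase by wheat extracts can come largely from other proteins, especially the dimeric inhibitors. Our success with extracts therefore says little about isolated CM3, and acarbose only shows that the enzyme can be inhibited.

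So I expect that even fresh, properly folded CM3 may inhibit weakly or not at all. Percent activity retained would then be one near-zero number divided by another, with every control behaving perfectly. We would discover this after three months, with the whole batch committed. More protein or longer preincubation wouldn't reliably help, and an insect enzyme would still leave the partners missing. I can't assume trypsin inhibition from the family name either.

I haven't measured any of this for our construct, but finding out takes about a day. I'll propose that we don't adopt the amylase readout or commit the batch until fresh CM3 has been titrated over the planned range, beside dialysis buffer and an active wheat extract. Only reproducible, dose-dependent inhibition well above noise would justify keeping the assay, with that curve as the day-zero baseline. Otherwise, we should compare storage temperatures by soluble protein recovery and size-exclusion profile, and report the result as physical stability, without claiming retained activity.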